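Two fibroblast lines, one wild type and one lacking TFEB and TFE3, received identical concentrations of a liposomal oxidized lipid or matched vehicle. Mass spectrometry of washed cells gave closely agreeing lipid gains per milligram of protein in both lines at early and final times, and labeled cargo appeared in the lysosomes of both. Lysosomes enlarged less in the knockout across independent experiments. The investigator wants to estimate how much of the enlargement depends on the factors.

Write the mean lysosomal area of line g as A(g) = B(g) + F(g, L), where B is the area with vehicle and F is the enlargement caused by internal load L. Subtracting vehicle removes B, leaving a response that can differ through either genotype or load.

That ambiguity matters when one line receives less cargo. TFEB/TFE3 knockout fibroblasts can accumulate less dextran even in full medium, and may gain no measurable cholesterol from liposomes. Their apparent protection could then reflect delivery, and each line would need its own dose to reach a common load. This behavior is not consistent among laboratories, so check it by measuring cargo in whichever pair you use.

Here that measurement already exists. Loads agree early and late, and the cargo reaches lysosomes. Both responses therefore share one L, and their difference is F(wild type, L) − F(knockout, L). The ordinary equal-dose analysis estimates exactly this quantity.

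1. Segment lysosomes using the same rules in all groups, with sample identities hidden.
2. Average areas within cells and then within cultures, so that independent experiments supply the replication.
3. For each line in each experiment, calculate enlargement as treated area minus vehicle area.
4. Subtract knockout enlargement from wild-type enlargement, and report the mean difference with its confidence interval. The interaction in area = experiment + genotype + treatment + genotype × treatment estimates the same contrast.
5. Present the lipid measurements beside that estimate, so readers can see the load to which it applies.
6. Check wild type for nuclear entry of the factors and induction of their targets. Their absence would weaken the claim that the factors mediate the response.

No dose adjustment is needed. A clearly positive difference supports a contribution from TFEB and TFE3 after uptake, at this load and in this pair of lines.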